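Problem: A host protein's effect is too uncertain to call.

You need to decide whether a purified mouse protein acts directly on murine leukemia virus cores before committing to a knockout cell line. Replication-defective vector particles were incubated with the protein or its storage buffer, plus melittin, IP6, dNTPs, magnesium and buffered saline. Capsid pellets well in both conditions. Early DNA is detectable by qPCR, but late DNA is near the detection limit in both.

**Likely cause:** The reaction lacks ribonucleoside triphosphates (rNTPs). Permeabilized MLV needs them at millimolar levels to copy its genome efficiently, and products of around 1.5 kb barely form without them. You cannot judge an inhibitor until the buffer control works.

Good capsid recovery does not show that cores are active. GTP, UTP and high IP6 all favor stability while leaving synthesis poor.

**Remedy:**

1. Make a double-strength mix with neutralized rNTPs: 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP. Alternatively, use only ATP or only CTP at 13.4 mM, giving 6.7 mM in the reaction. This is the essential change.
2. Include 50 mM Tris (pH 7.4), 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6, 12.5 µg/mL melittin, 104 µM dATP, 120 µM dCTP, 92 µM dGTP and 160 µM dTTP in that mix. Test any magnesium increase before adopting it.
3. Clear plasmid from the particles with DNase, and inactivate the DNase.
4. Assemble 10 µL of mix and 8 µL of particles. Use the remaining 2 µL, normally water, for protein or matched storage buffer.
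5. Hold at 37 °C for 10 hours. Extend this only after a time course, as shorter products may be lost.
6. Recover DNA on a column, measure early, intermediate and late targets, and verify long DNA by endpoint PCR.
7. Confirm that the signal drops with AZT triphosphate and with separate omissions of rNTPs, IP6, melittin and dNTPs.

**Making the decision:** Once the control yields abundant late DNA, compare it with the protein-treated sample. If your protein uses ATP, repeat with CTP alone to help interpret the effect.

**Limits:** Why rNTPs help is unknown. The requirement comes from a single MLV buffer system and may shift with higher dNTPs or different free magnesium. Your rNTP omission tube tests it locally.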